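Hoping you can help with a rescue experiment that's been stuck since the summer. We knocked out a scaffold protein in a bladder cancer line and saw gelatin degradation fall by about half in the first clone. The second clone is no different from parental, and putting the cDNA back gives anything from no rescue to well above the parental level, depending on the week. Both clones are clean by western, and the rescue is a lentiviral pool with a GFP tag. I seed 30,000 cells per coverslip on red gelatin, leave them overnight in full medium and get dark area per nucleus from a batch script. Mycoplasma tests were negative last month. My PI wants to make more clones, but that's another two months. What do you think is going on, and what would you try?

My best bet is that clone 1 differs for reasons unrelated to the knockout, with assay noise making the rescue look erratic. I'd hold off on more clones and test a pooled knockout with two guides against a non-targeting control, or two siRNAs. That takes two to three weeks. If well-depleted pools degrade normally, the protein is probably dispensable under these conditions. If degradation falls, suspect compensation or residual protein in clone 2, so sequence its alleles and blot with an antibody to another region.

Meanwhile, plot your existing raw values by week. If parental swings too, the assay is the problem. Overnight incubation lets cells divide and wander away from their holes, so try seeding overnight in 10 to 25 µM GM6001, washing it out thoroughly and fixing after 4 to 6 hours. Keep the serum lot and starting confluence constant, run all lines on one gelatin batch, and check the script's masks against the images. Include clone 2 and the high rescue weeks: if your scaffold affects adhesion or contractility, those cells might tear gelatin that withstands parental cells, and the script would count that as degradation. Look for sharp-edged gaps beside bright, bunched gelatin. If you find any, exclude them blind and record the torn area for each line.

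If only the rescue swings, expression is probably drifting, and too much scaffold can inhibit as well as enhance activity. Sort for low GFP, confirm near-endogenous levels by western, freeze aliquots and compare with a GFP-only clone 1 over three independent runs.

Scoring degradation against GFP intensity per cell on existing coverslips could give you a clue this week.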